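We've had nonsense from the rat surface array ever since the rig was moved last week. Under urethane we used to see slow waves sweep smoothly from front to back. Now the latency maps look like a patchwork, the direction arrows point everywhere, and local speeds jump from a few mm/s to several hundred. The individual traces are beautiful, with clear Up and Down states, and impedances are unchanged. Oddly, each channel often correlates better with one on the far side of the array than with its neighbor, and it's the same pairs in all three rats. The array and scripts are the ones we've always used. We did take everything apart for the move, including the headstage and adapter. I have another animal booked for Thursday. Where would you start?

Start with the channel map. Clean traces with the same distant pairs correlating in every rat almost certainly mean that signals are being assigned to the wrong positions. There are three likely causes, in this order:

1. A connector was reseated 180 degrees around, which many headstage and adapter connectors allow. Compare both junctions with the pinouts or old photos, and turn the reversed one back.
2. Cables or banks were swapped, or a similar adapter with different wiring was substituted. Check the labels and restore the original arrangement.
3. The acquisition software loaded a default channel order. Compare file headers from before and after the move, and reload the old configuration.

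Photograph everything before unplugging it. The quickest test is to work out the mapping that a reversed connector would produce and apply it to one bad recording. If smooth waves return, confirm it on the other two rats.

Before Thursday, verify the whole chain on the bench. With ground and reference connected, feed a small test signal to individual contacts through a saline-wetted wick and note which channel responds. If no simple swap explains it, map all the contacts this way and use that lookup.

Your three recordings should be recoverable by remapping, though check whether reversal also changed the ground and reference connections. Once it's right, paint an orientation mark across each junction.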